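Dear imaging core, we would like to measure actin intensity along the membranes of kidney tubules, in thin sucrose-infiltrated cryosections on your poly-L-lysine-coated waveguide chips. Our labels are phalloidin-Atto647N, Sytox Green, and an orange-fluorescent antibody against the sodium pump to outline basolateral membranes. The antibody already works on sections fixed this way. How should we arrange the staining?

Loss of the epitope during fixation needn't concern us, given your experience with this antibody.

Actin and membrane labels on one chip do make us pause, because some combinations leave deposits just where the evanescent light is strongest. Phalloidin with a CellMask dye produces dense spots that can inflate actin readings, so those two normally go on separate sections. The mechanism is unknown, but the effect depends on the membrane dye being there. You are outlining membranes with an antibody, and phalloidin combines cleanly with antibody and nuclear labels.

Please put all three on the same section. Clear the sucrose with three 10-minute PBS washes at 37 °C and run your usual antibody protocol. Follow with phalloidin at about 1:100 for 15 minutes and Sytox Green at 1:500 for 10, washing twice after each, then mount and image.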